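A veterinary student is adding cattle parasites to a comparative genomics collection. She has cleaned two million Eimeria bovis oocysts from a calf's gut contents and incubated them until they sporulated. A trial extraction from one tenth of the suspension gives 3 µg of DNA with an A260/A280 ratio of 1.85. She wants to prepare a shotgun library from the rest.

Question 1. Does the yield show that the material is ready?

No. Using E. tenella as a rough guide, a million sporulated oocysts hold 0.5 µg, so her aliquot should contain around 0.1 µg. The excess suggests calf and bacterial DNA, which absorbance cannot distinguish from parasite DNA. Hardly any reads might be useful.

Question 2. What change matters most?

She should leave the oocysts shaking, unfrozen, in 2% potassium dichromate near 21°C until roughly five weeks after collection, and only then wash, bead-beat and extract. Contaminating DNA probably decays meanwhile. Nuclear coverage can increase by tens of times, mostly well after sporulation. This timing is unconfirmed for E. bovis, so she should measure parasite nuclear copies per nanogram by qPCR each week and proceed when they stop rising.

Question 3. Would earlier extraction save reads from organelles?

It should save nothing worthwhile. Sporulation takes each oocyst from two nuclear genomes to eight, which in E. tenella at least matches organellar replication and leaves organelles at several percent of parasite DNA.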